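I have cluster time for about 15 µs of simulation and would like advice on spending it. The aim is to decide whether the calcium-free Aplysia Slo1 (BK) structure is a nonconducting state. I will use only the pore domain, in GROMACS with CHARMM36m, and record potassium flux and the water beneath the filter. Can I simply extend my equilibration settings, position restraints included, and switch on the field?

Take the backbone restraints off before you measure anything. With its inner helices pinned, this pore conducts like an open channel. Without them it tightens, sheds most of its cavity water and carries around a tenth as much current.

Split your allocation between this structure and the known open one, which goes on conducting after release. For each, do the following.

1. Place dummy atoms in the cavity that weakly repel only lipid tail carbons, and leave them there throughout.
2. Equilibrate for 50 ns with the backbone restrained.
3. Continue for 200 ns with no restraints and no field.
4. Run ten unrestrained replicas of at least 0.5 µs at 300 mV in 1 M potassium.

Expect about 0.2 nm RMSD from the deposited model, and accept it. Judge water counts against the open control, because even a barely conducting cavity holds some water.

The tightening might reflect the force field or the absent sensors, so describe it as the model's behaviour. Make your call on conduction from the two sets of released runs.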